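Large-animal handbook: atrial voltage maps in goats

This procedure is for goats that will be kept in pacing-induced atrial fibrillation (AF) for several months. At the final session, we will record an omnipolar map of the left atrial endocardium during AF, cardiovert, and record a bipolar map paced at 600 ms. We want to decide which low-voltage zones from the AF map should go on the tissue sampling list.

Do not drop a zone just because it looks normal at 600 ms. In human persistent AF, most zones that disappear at that cycle length return at 250 ms. Whether goats behave this way is not established, so test for it before discarding sites.

1. Write down the voltage cut-off, starting with below 0.5 mV, and the overlap required for a match. Low voltage can be widespread during fast pacing, so some overlap will occur by chance.

2. After cardioversion and before making any lesions, acquire bipolar maps at 600 and 250 ms. Keep the catheter, settings and pacing site identical, so that rate is the only thing you change.

3. Accept only beats with 1:1 capture, since the atrium must actually follow the rate being tested.

4. Aim for about 7,500 points per map, exclude the pulmonary veins and mitral annulus, and pair points less than 3 mm apart along the surface. This lets you compare the same patch of wall across maps.

5. Label each AF zone. It is fixed if low at 600 ms, functional if low only at 250 ms, and unconfirmed if normal at both. Functional means rate-dependent, so do not enter it as fibrosis.

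6. If a zone is normal at 600 ms and fast pacing loses capture or restarts AF, mark it untested. A failed test is not a normal reading.

7. In the first few goats, compare vanished zones at 250 ms with sites that were normal in AF and had similar voltage at 600 ms. This shows whether the fall is particular to the zones. If mainly the zones turn low, keep the labels. If both fall alike, suspect a general rate effect and reconsider the cut-off. If the zones stay normal, leave them unconfirmed and check contact, registration and another pacing direction.

8. Carry each label onto the sampling list, and collect fixed and functional zones as separate groups so that their histology can be compared.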